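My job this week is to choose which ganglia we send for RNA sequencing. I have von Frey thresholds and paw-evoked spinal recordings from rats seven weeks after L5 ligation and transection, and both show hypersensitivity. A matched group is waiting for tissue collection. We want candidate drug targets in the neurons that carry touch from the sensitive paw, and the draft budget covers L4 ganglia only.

I should bank L4 and L5 separately and hold the order until we have tested whether L5 reaches the paw. The budget assumes it cannot. Yet severed L5 axons can skirt a tight suture, carrying impulses from the sciatic after two weeks and from the foot after three or four. At seven weeks, sequencing only L4 could omit some of the very neurons we want.

Nothing in my spreadsheets identifies the route, so I'll reserve a few rats from the same surgeon. First I'll inspect the ventral side of each knot under the microscope, watching for translucent strands as well as white ones. Then I'll tease most of the L5 dorsal root into centrally cut filaments of 30–50 µm and record while stimulating the sciatic and pressing the paw. That is destructive, so these won't be sequencing donors.

If the paw drives L5 fibers, both ganglia go in, and I won't describe L5 as disconnected. I still couldn't claim those fibers cause withdrawal. If L5 gives no evoked responses while L4 responds normally, the cheaper plan is defensible.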